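Anyone testing tablets might assume that the standard intestinal fluid speaks for the gut. But a drug embedded in one acid-resistant polymer releases well at pH 5.8 and poorly at the lower pH possible in fed monkeys, probably because it crystallises while trapped.

Sensors made with target-binding DNA strands also mislead. A strand can give no signal at one temperature, despite binding, and work when warmer or cooler, probably through changes in folding. In each case, one point is taken to represent a whole response curve.

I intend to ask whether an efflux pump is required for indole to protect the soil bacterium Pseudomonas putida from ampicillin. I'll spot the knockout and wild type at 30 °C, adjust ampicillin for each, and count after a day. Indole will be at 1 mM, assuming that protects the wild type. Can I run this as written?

My single point is 1 mM, and the knockout could resemble the silent strand, leading me to call a dispensable pump essential. Pseudomonas aeruginosa efflux mutants can need less indole than their parent. For my species that is only a suspicion.

Since a mutation may relocate the protective dose, I'll check first. Both strains get 0, 0.1, 0.25, 0.5 and 1 mM indole, separately boxed, with and without ampicillin. Repeatable protection anywhere would rule out a strict requirement. Otherwise I'll try 0.05 mM and, if tolerated, 2 mM, then complement the knockout before claiming one.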